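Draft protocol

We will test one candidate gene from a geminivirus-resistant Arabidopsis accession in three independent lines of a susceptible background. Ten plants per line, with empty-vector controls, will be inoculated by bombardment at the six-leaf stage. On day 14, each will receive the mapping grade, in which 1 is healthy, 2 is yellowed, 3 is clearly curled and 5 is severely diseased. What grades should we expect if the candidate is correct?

Comments

A reviewer might fear that the gene merely obstructs Agrobacterium delivery, but bombardment uses no bacteria.

The weaker point is that one reading covers several things which need not respond alike. Whatever stays unchanged can drown out a large local effect. In cells lining blood vessels, for example, a regulator can block a signalling protein at the bottom membrane, yet appear inactive in whole-cell extracts because the protein remains active elsewhere.

Here, curling could be the activity that carries on elsewhere. A single gene in a susceptible background can nearly abolish chlorosis and reduce viral DNA by tenfold or more, with little effect on curling. A correct candidate might therefore grade about 3 and be dismissed as feeble. That pattern is known from one gene, so let your own plants show which symptom yields.

1. Replace the grade with one score for chlorosis and another for curling, each from 1 (absent) to 5 (severe throughout).
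2. Score blind against matching mocks on days 10, 14 and 28.
3. Compare each symptom with empty-vector controls by Mann–Whitney test, correcting for multiple comparisons.
4. Quantify viral DNA in young tissue by qPCR.
5. Accept reproducibly lower load plus one reduced symptom in independent lines as resistance, and report any remaining symptom as incomplete protection.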